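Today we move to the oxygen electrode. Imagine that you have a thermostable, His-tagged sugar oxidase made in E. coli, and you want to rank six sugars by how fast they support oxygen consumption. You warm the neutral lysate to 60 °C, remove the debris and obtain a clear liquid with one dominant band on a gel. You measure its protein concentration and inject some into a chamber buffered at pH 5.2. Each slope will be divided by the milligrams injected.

A hasty calculation could understate every specific activity and dismiss the slower sugars altogether, because it assumes that everything you injected stayed dissolved. A preparation can survive heat at neutral pH and still largely precipitate in acid. Your gel and protein reading both came before the acid, so neither could warn you.

The safer route is to leave the lysate unheated. Capture the enzyme on cobalt or nickel resin, wash with neutral buffer and elute at pH 7.4, since acidic elution can cost you recovery. If your oxidase needs a chelatable metal, elute with imidazole and desalt, avoiding EDTA. Let the enzyme meet acid only in the chamber, and measure the pH after mixing.

Then rehearse a run in a tube, matching concentration, pH, temperature and duration. Spin it, run pellet beside supernatant on a gel, and confirm that a known sugar is oxidized.

Does heating always cause this trouble? We cannot say so, because the evidence comes from one reductase. A heated sample that passes your rehearsal is reasonable to use.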